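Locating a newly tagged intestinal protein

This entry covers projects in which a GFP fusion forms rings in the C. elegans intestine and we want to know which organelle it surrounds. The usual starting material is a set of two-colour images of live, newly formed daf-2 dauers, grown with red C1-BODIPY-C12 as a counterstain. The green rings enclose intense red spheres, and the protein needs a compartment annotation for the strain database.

1. Identify the red spheres at the stage you imaged by comparing daf-2 with daf-2; glo-4, which lacks gut granules. Keep age, dye and microscope settings the same. This matters because the counterstain changes meaning with stage: gut granules are brightest in late non-dauer larvae, whereas lipid droplets dominate in new daf-2 dauers. Borrowing the larval interpretation would assign your protein to the wrong organelle.

2. Prepare both strains by supplying dye from L1, because dauers do not eat. Shift the L1s to 25°C and image about 48 hours later, on dauer day 0. Keep collection times equal, as droplet size changes and peaks at around 32 hours.

3. Compare the images with all bright objects retained, since filtering them out would remove real droplets. Persistence in the mutant means that granules supply little of the pattern. Loss means that the spheres were probably granules, and droplets must then be measured by fixed staining.

4. Seek positive evidence, because excluding granules does not establish what remains. Fixed BODIPY or Oil Red O should give the same pattern. Labelled structures should also rise with the triglyceride-rich fraction when a lysate is ultracentrifuged.

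5. Examine CGI-58::GFP in a separate strain, so that it cannot be confused with your fusion. It should outline the red spheres. ATGL-1::GFP is a less reliable reference because it leaves droplets in the absence of CGI-58.

6. If the checks agree, record that the protein surrounds "C1-BODIPY-C12-labelled lipid droplets", adding the stage and feeding method. Do not state what percentage of spheres are droplets, because the mutant comparison is qualitative.

7. Repeat the validation for older dauers, starvation or pheromone dauers, and other vital dyes such as Nile Red, since the evidence is narrow. In L4s and adults, suspect that the brightest spots are granules.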